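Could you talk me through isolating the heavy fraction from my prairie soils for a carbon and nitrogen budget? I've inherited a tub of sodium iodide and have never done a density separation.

You'll float off the light organic matter in sodium iodide at 1.7 g/cm³ and keep what sinks. Have the powder analysed for carbon and nitrogen first, as some will stay in your sample. Dissolve about 940 g and make up to a litre, then adjust until 10 mL weighs 17.0 g. Slight yellowing is tolerable, but replace brown stock, as iodine reacts with organic matter. Store it dark, wear gloves and goggles, keep it from acids and bleach, and collect the waste.

Put 10 g of air-dried, 2 mm sieved soil in a 50 mL tube with 35 mL of solution. Shake for an hour, centrifuge at about 2,000 g for 30 minutes, and draw the floating material onto a filter. Repeat until nothing more floats. This leaves some debris inside aggregates, so if you want mineral-associated matter specifically, sonicate at around 400 J/mL and float again.

Draw off all the liquid you can and leave the pellet unwashed. Rinsing sodium-saturated soil can disperse clay and dissolve organic matter, biasing your carbon low. Dry at 50 °C, weigh with the salt, grind and keep in a desiccator. Multiply the measured concentrations by that mass and divide by starting soil mass, so the salt cancels out. Ask the analyser operator about trapping iodine. Prairie soils often contain carbonate, so test a pinch of the original soil with dilute HCl. If it fizzes, measure carbon on a subsample acid-fumigated in a fume hood, as iodine can be released, and nitrogen on an untreated one.

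For the budget, rinse and analyse the light fraction too, alongside bulk soil. Practise on spare soil until you recover about 90% of the carbon. Nitrogen recovery can be much poorer with iodide, washed or not, so check it early and try low-nitrogen polytungstate if it falls short.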